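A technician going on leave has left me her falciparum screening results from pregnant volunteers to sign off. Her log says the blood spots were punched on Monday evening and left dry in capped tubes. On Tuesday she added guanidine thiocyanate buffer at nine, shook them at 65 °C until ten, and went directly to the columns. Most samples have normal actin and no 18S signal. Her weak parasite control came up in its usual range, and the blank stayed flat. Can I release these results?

An extraction spread over two days, with mostly negative results, makes me want to know where the samples spent the night. Had they been sitting in guanidine thiocyanate at 65 °C, sparse parasite DNA could have dropped below detection while the human signal stayed good or even improved. Normal actin would not have justified my signature.

The log answers that. The punches were dry until Tuesday, met the buffer for one hour, and were purified at once. That is the right duration for a short qPCR target, and waiting dry is exactly how unfinished work should be held. There was no prolonged lysis to cause the loss. Her weak positive also shows that the batch recovered parasite DNA at a low density.

I will read the plate in the ordinary way. Samples with acceptable actin and no 18S will go out as "P. falciparum DNA not detected", with our usual detection limit stated. Those meeting our 18S criteria will go out as positive. I see no need to spend spare spots repeating the batch.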